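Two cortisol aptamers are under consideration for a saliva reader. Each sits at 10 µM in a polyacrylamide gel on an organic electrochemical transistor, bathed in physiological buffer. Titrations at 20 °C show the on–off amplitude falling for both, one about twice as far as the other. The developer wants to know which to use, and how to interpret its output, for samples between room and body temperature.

Layer capacitance is roughly permittivity times area over thickness, so refolding lets neutral cortisol signal even in dilute, salty gels. For small changes, the response is therefore

R ∝ occupancy × (1/t_bound − 1/t_unbound).

Temperature can shift the unbound thickness, t_unbound. When it matches the bound thickness, R vanishes despite binding, and beyond that R reverses. One temperature thus cannot settle the choice.

Titrate both aptamers at 20, 25, 30, 35 and 37 °C, subtracting each temperature's blank and retaining signs. Choose one with strong, consistent polarity, or thermostat. Thickness is inferred here, so check capacitance by impedance.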